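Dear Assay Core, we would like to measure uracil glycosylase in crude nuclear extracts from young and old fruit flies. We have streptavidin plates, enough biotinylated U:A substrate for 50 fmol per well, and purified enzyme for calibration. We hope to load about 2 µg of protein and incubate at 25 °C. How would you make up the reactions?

Dear colleagues,

Your unknowns will enter the wells with many substances that your calibrator lacks. When such passengers dampen a reaction, their effect gets recorded as a difference in the thing being measured. Vaccine testers see this when the preservative thimerosal reaches an antibody plate and lowers its signal, possibly by harming the reagents, while preservative-free standards are unaffected.

In your case I suspect proteins that bind DNA. They could blanket so little substrate and shut the glycosylase out, making both groups read low and obscuring any effect of age.

We know that cultured-cell extract in ordinary buffer yields little excision, and still less above approximately 0.5 µg per well, probably from such blanketing. Supplying nonspecific DNA makes activity scale with extract. I would therefore use buffer containing 100 mM NaCl and 1 µg/ml herring sperm DNA for all samples and standards. Since flies may behave differently, first try no competitor and several concentrations around that value, at your highest load. Adopt the lowest that maximizes cleavage and leaves the calibration alone. Finally, dilute both young and old extracts serially, and use a range in which activity per microgram holds steady.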